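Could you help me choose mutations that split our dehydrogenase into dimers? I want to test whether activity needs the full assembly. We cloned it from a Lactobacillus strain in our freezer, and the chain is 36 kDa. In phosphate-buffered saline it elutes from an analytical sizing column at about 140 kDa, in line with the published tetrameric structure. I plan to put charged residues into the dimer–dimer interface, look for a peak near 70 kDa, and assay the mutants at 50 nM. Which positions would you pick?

Before picking positions, establish what you would be splitting. Your design assumes that the freezer strain's enzyme forms the crystal's tetramer, but a compact or dissociating hexamer could also elute at 140 kDa. You might then mutate the wrong surface. The enzyme could also be dimeric already at 50 nM, making unchanged activity uninformative.

Start by sequencing your insert and comparing it with the crystallised protein. Look hardest at cysteines, since gaining or losing one can reorganise an assembly. How often that happens is unclear, but reducing and non-reducing SDS-PAGE is a quick check. If a 72 kDa band disappears on reduction, compare native masses with and without DTT, or make the cysteine-to-serine variant.

Next, distinguish 72, 144 and 216 kDa directly. Use mass photometry in your assay buffer at 50–100 nM, remembering that your monomer is near its detection limit. Add native mass spectrometry in ammonium acetate over roughly 0.2–40 µM, treating abundances as relative. Multi-angle light scattering is an alternative, though it averages overlapping species. Compare methods at the closest concentrations you can reach.

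Measure a dilution series immediately and again after incubation. Changing populations indicate equilibrium, whereas an unchanging mixture suggests covalent or kinetic trapping. For dimers pairing into tetramers, fit Kd = [dimer]²/[tetramer].

If a different assembly appears, ask AlphaFold Multimer for several copy numbers and examine models with ipTM above 0.85 for clashes and incomplete symmetry. These are only proposals, especially for hexamers or disulfide-dependent forms. If you have X-ray scattering access, fit the entire curve to mixtures of those candidates, because its average mass alone could repeat the column's error.

Finally, record the species for each variant, buffer, concentration and redox state. Choose buried interface positions in the assembly you have confirmed, and weigh the mutants under assay conditions before interpreting their activity.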